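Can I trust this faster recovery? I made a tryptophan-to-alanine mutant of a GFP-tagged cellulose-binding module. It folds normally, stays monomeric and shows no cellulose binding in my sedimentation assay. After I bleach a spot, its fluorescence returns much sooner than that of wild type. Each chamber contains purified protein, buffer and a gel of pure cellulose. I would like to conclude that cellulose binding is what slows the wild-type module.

Best answer: Compare half-recovery times at the same spot size and protein concentration across replicate gels, and draw that conclusion if the difference holds. Faster recovery can mislead in cells, where a mutation may also weaken contact with a second slow partner even though the protein folds and assembles normally. Your chambers contain only purified protein, buffer and cellulose, so there is no second partner to lose. You have also measured the binding defect directly in your own construct. The usual reading is right, and you need no partner pull-down.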